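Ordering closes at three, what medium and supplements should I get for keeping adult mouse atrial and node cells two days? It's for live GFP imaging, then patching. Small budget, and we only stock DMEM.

Order M199 with Earle's salts and bicarbonate, insulin-transferrin-selenium (ITS), BSA, penicillin/streptomycin, mouse laminin and (S)-nitro-blebbistatin. Borrow a few millilitres of FBS if you can.

Plate on coverslips coated with 20 µg/mL laminin, in M199 with 5% FBS and 20 µM (S)-nitro-blebbistatin. After two hours, switch to serum-free M199 with 0.1 mg/mL BSA, 1× ITS, 1× antibiotics and the same inhibitor, at 37 °C in 5% CO₂. Wash it out for 15 to 20 minutes before patching.

Avoid ordinary blebbistatin, which fluoresces and is phototoxic under GFP illumination.

If money runs short, prioritise laminin and try your DMEM with 10 mM BDM (2,3-butanedione monoxime) instead. BDM affects ion channels, and node cells tend to shorten and round up in it, though enough may remain for patching. This varies between labs, so count the spindle-shaped fraction across whole fields at plating and on day two.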